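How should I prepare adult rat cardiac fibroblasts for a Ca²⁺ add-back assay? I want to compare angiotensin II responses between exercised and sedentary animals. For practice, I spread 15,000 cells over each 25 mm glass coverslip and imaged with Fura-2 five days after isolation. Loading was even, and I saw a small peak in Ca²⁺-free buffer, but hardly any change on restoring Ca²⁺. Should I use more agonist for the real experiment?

Try changing the plating first. You are seeding about 30 cells/mm². Adult mouse cardiac fibroblasts grown sparsely on glass become myofibroblast-like in about five days, releasing less Ca²⁺ and sometimes showing no measurable entry. Above roughly 300 cells/mm², they generally keep both responses. If rat cells behave similarly, extra agonist would leave the cause untouched.

You can reach that density with fewer cells than you use now.

1. Pre-plate the non-myocyte fraction in a flask with 10% serum, and change the medium after two hours.
2. At 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL.
3. Put 10 µL in the middle of a dry coverslip, keeping the drop within about 6 mm. This is the crucial step, because density is attached cells divided by πd²/4, where d is the drop's diameter. A 5 mm drop gives about 500 cells/mm².
4. Incubate for one to two hours with enough humidity to prevent drying, then gently add 1–2 mL of medium.
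5. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording.
6. Count nuclei per area, and stain a parallel coverslip for the myofibroblast marker α-smooth muscle actin (α-SMA).
7. Image four to six days after isolation, using small regions inside individual cells and avoiding the thin rim.
8. Confirm that controls give a brief peak with 100 nM angiotensin II in Ca²⁺-free buffer, then a smaller, sustained rise in 2 mM Ca²⁺.

The target comes from limited mouse evidence, so run a density series with your rat cells. High α-SMA accompanies weak signaling but is not proven to cause it, and TGF-β can weaken responses even in crowded cultures.

Finally, match density and culture age between exercised and sedentary groups, or a difference in growth could pass for an effect on Ca²⁺ channels.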